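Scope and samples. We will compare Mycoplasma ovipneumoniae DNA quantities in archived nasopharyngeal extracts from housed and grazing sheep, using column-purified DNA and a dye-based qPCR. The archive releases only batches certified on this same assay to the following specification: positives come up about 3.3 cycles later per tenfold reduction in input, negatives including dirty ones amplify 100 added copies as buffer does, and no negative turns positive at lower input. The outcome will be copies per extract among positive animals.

Choice of template. Sheep swab extracts can suppress dye-based amplification of this target. The effect is known for QIAamp extracts with one EvaGreen assay, where undiluted nasal DNA misses most infections, and its cause remains unresolved. An unassessed batch would therefore be run both undiluted and at 1:10.

The archive's specification already answers that concern for these samples on this assay. A 3.3-cycle shift is what an uninhibited tenfold dilution produces, the small spike behaves normally in negatives, and dilution recovers nothing. Paired wells would add expense, and the diluted well could lose scarce target. We will use undiluted DNA alone.

Laboratory steps.

1. We will file each batch's certificate and use the reagents and reaction conditions it specifies.
2. We will load 2 µl of undiluted extract per 20 µl reaction in duplicate, distributing housed and grazing animals across plates.
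3. Each plate will carry a standard curve and a no-template control. Plates with failed controls will be repeated.
4. A well will count as positive when it amplifies with the correct melt peak.

Calculation and comparison.

5. We will read copies per reaction from the standard curve, average the duplicates, and multiply by the elution volume in microlitres divided by two to obtain copies per extract.
6. Positives below the quantifiable range will be treated as censored values. Extracts without a specific product will be tabulated separately as "not detected".
7. We will compare log10 copies between management groups, accounting for flock, and report the difference with its 95% confidence interval.

Limits of use. No animal will be declared free of infection from these data, since that would require a conventional PCR cross-check. The certification applies to these batches and this assay, and a change of extraction method or assay would need a fresh assessment. For the present study, all estimates will come from the undiluted wells.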